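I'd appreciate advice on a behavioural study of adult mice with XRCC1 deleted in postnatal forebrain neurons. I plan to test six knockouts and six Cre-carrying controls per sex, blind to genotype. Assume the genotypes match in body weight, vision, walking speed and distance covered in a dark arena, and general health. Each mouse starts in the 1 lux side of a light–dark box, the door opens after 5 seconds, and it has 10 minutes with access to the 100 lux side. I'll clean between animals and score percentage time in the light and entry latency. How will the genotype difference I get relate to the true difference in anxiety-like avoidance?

The quantity of interest begins as a mouse's reluctance to enter a bright space, and it must pass through perception, movement and scoring to become a number. The mouse first has to detect the contrast between 1 and 100 lux. Vision is matched, so there is no reason for that step to differ by genotype.

Reluctance then has to be expressed as movement. A sluggish knockout could enter late and appear anxious, while a hyperactive one could cross often and mask real avoidance. This would require an appreciable difference in baseline activity, yet walking speed, distance covered in darkness and general health all match. Any reduction in movement that appears only when the bright side is available is most reasonably part of the avoidance being measured. The Cre-carrying controls also account for effects of Cre itself.

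At scoring, percentage time retains the whole session, whereas latency captures one decision and is capped at 600 seconds. Mice that never enter should be kept, with zero time in the light and a censored latency. Widespread failure to enter would compress a difference, but 100 lux is mild and ten minutes is ample, so that is unlikely.

The measured genotype difference should therefore track the true difference in anxiety-like avoidance in this test, without appreciable systematic inflation or masking. Less time in the light and longer latency would indicate greater avoidance. With six mice per group, the within-sex standard error is roughly 0.6 of the between-animal standard deviation, so the estimate will be fair but imprecise.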